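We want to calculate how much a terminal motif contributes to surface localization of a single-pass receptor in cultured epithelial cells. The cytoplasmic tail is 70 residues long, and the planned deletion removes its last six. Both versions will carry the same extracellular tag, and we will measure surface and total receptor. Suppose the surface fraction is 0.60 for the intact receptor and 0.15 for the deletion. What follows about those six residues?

Each receptor is either at the surface or inside the cell. Let N be the number of receptors, p the surface fraction and k the signal per receptor on a common scale. After background subtraction, surface signal is S = kNp and total signal is T = kN. Hence p = S/T, and expression level cancels.

A difference in p reflects whatever the deletion changes. When a cut is flush with a transmembrane helix, it can also remove the flanking basic residue. That loss makes a working motif appear inactive on tailless rhodopsin in wild-type mouse rods, and it confounds the assignment of cause.

Here, 70 − 6 = 64 native residues still follow the helix. Charge, spacing and sequence context at the membrane boundary are identical in both receptors, so that confound is absent and the usual comparison applies.

The proportional loss is 1 − p(deletion)/p(intact). For the supposed readings, this is 1 − 0.15/0.60 = 0.75. Report that the last six residues are needed for efficient surface localization, and that deleting them lowers the surface fraction by 75 percent.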